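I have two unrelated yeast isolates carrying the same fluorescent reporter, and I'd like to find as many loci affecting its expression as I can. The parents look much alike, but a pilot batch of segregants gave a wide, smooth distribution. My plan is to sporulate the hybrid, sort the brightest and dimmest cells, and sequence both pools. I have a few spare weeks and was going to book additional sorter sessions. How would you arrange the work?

Spend those weeks on meioses first. Similar parents can conceal many opposing alleles, and linked ones cancel until recombination separates them. Extra sorting mostly amplifies what is already visible, whereas extra crossing can add loci and sharpen their positions.

Sporulate the hybrid, then complete two rounds of random bulk mating and sporulation, keeping the population large and unselected. From over a million haploids of one mating type, sort about 100,000 from each 5% tail of size-corrected fluorescence. If time remains, re-sort each pool in its own direction twice, allowing about 20 hours of regrowth each time.

Sequence the pools and controls taken before and after a fluorescence-blind sort. For each allele-by-pool table, compute G = 2Σ O ln(O/E) from observed and expected counts, signed by the frequency difference. Apply 40 kb tricube smoothing and call peaks in both directions, estimating the false discovery rate as control peaks over experimental peaks. Test replicate overlap against permuted positions.

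Not every lab sees a benefit, so check yours by mapping one-meiosis segregants alongside.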